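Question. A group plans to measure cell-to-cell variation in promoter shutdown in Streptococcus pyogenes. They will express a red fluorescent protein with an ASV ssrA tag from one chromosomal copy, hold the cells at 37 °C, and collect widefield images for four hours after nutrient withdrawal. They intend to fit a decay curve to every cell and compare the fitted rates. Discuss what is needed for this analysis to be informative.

Model answer. Each fit depends on the starting signal from a deliberately short-lived protein. Destabilizing a reporter reduces that signal, and the reduction can greatly exceed what its measured decay implies. A tag's good record in another species is therefore no assurance that there will be enough light to analyse.

If these cells begin close to background, the fitted rates will largely reflect noise and errors in background subtraction. Their spread could be misreported as biological variation. Discarding poor fits would not help, since it would select the unusually bright cells.

With single-copy mNeonGreen in this species, ASV gives almost no visible widefield signal. LDD, although often treated as non-degradable, gives visible cells that lose about half their fluorescence within three hours of a translation block. The cause of ASV's excessive dimness is unknown, so the same outcome with a red protein is a suspicion to be tested.

The group should first image growing ASV, LDD, untagged and promoterless strains made at one integration site. For variants clearly above background, they should measure decay with 100 µg/mL spectinomycin, if the strain is susceptible, against a water control. They should fit curves using the mildest tag that declines enough in four hours, with LDD the leading candidate, and limit their conclusions to differences over hours.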